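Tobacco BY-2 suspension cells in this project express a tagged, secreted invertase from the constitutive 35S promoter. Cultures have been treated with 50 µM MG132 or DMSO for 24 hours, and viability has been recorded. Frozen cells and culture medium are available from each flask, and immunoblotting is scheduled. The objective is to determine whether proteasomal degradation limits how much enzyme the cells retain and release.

Band intensity will be interpreted only alongside transgene mRNA from the same flask. Prolonged, high-dose MG132 can deplete a constitutively driven transcript, lowering protein severalfold in cells and medium even while degradation is blocked. Evidence for this is limited and comes from animal cells, so we will measure the direction here.

RNA will be treated with DNase and assayed with controls lacking reverse transcriptase. After verifying reference genes at equal RNA input, we will calculate transcript fold change as 2^(−ΔΔCt). Protein will be quantified in soluble extract, pellet and medium.

More protein with unchanged mRNA in viable cultures will count as provisional evidence of proteasomal degradation. If both rise, increased synthesis remains an explanation. If both fall, the result will be classed as inconclusive.

Any transcript shift or viability loss will trigger a pilot of lower doses for 2–8 hours, seeking polyubiquitin accumulation with mRNA and viability preserved. Our final conclusion will require slower loss of total invertase in a short chase with both MG132 and epoxomicin.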